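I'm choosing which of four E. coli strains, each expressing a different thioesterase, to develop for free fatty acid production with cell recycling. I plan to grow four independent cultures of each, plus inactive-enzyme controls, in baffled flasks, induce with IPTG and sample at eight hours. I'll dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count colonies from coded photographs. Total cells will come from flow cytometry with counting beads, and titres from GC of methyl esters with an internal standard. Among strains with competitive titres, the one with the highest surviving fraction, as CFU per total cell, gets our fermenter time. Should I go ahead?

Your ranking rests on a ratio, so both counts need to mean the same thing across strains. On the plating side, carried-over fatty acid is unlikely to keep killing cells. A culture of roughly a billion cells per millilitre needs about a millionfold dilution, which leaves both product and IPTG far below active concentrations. Dilution does not undo damage already suffered, though. Will every survivor have made a visible colony by morning? Fatty acids injure membranes, and injured cells can resume growth after long, uneven delays. Your thioesterases release different products, so those delays may differ between strains. An overnight count is the number of culturable cells multiplied by the fraction already visible, and a strain that survives well but restarts slowly could come last. Replicates would share that bias, while the inactive controls would grow promptly and give no warning.

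I would go ahead, but treat the overnight count as provisional. Mark the colonies, keep all dilutions at room temperature protected from drying, and recount daily. Allow at least five days, stopping once no strain has added colonies for two days. Rank survival on final CFU per total cell, and record recovery time separately.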